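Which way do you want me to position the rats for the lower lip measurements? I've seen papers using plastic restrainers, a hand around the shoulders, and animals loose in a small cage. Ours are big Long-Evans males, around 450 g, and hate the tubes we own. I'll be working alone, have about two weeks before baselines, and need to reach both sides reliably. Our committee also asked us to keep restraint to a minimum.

I'd train them to rear and eat a sweet biscuit continuously from your fingers in the home cage, exposing both sides of the lip without restraint. Allow about 12 days, removing the biscuit whenever they snatch, which resembles withdrawal. Get approval for overnight fasting before tests. Thresholds run high during feeding, so use filaments up to 40 g. After nerve injury the uninjured side can rise, mimicking hypersensitivity, so compare each side with its baseline and shams.

If fasting is ruled out or your treatment affects appetite, use a loose towel hold, with the rat against your forearm, your hand over its shoulders and its head and forepaws free. Sit it on a raised, padded platform with the chin just beyond the edge. A small angled mirror helps. Use the same spot on each side, alternate which goes first, and leave room to withdraw, because a firm grip suppresses the response.

For the hold, spend three or four days on handling, four building from seconds to a couple of minutes, and the remainder on mock tests. Reward afterwards, and leave each rat's towel in its home cage beforehand so it smells familiar.

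If several still struggle after a week, switch the whole cohort to a small wire cage with a raised mesh floor, though it's slower and makes the lower lip harder to hit. A roomier restrainer is mainly worthwhile for very precise placement. For the committee, describe any holds as brief, with rest breaks and release whenever a rat struggles persistently.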